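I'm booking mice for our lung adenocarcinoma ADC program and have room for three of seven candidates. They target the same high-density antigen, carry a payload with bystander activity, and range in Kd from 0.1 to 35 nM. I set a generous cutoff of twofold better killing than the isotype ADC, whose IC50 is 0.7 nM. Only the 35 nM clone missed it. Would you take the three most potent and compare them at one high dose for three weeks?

That design could discard your best ADC and then report a tie among the rest. At the isotype's IC50, your weakest clone fills just 0.7/(0.7 + 35), or about 2%, of its sites, so even a generous cutoff tells you little about it. In vivo it may outperform tight binders, which tend to lodge near vessels and disappear faster through the target.

1. Qualify all seven on conjugate quality, internalization and specific cell binding after conjugation, titrating far above each Kd.
2. Fill your slots with a tight, an intermediate and a moderate binder, varying epitopes where possible. Include the 35 nM clone if it qualifies.
3. Add an isotype arm, and keep molar doses and drug loading equal.
4. Try your planned dose, a third and a ninth, going lower if they still tie. Allow six to seven weeks for regrowth.
5. Examine tumor human IgG at 24–72 hours and plasma antibody through at least week three.

Pick for sustained low-dose control with acceptable tolerability. The evidence is too slim to assume the weaker clone will win, but this design will tell you.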